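An identifier that seems exclusive in one setting may pick up strangers in another. Certain bacterial genes, for instance, are used to recognise bile acid conversion in stool. In short bowel syndrome they appear even when conversion is almost nil, probably because bacteria without the pathway have related genes. A sounder call requires more distinctive genes together, checked against the bile acids themselves.

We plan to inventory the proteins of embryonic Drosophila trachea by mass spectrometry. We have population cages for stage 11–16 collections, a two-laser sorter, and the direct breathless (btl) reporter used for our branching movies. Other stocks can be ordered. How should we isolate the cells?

Sorting on the movie stock would turn btl into a test of identity, like those bacterial genes, with no tube shape left to guide us. Here the extra sources are established: amnioserosa, lateral ectoderm and endoderm, in addition to the familiar midline. Their proteins would enter the inventory as tracheal.

Avoid btl as the only sorting label. Subtracting a midline sample leaves three tissues unaccounted for.

1. Obtain another tracheal enhancer, or two labels expected to coincide only in trachea.
2. Record every fluorescent tissue in whole embryos, at high gain, throughout stages 11–16.
3. Trial several gates, measuring sorted-to-embryo qPCR ratios for trachea, each other labelled tissue and one unlabelled tissue.
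4. Tighten gates if unlabelled tissue carries over. Replace the label if another tissue is enriched as much as trachea.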